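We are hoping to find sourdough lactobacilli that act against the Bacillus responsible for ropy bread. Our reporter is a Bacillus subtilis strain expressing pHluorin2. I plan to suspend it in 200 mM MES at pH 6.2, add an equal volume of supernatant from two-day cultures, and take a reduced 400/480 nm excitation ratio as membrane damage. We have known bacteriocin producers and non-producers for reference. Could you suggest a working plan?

A quick list of low ratios could mix up damaged cells with cells whose reporter has become unreadable. Your cultures will probably be acidic and rich in lactate. At about pH 4–4.5, such liquid can dim pHluorin2 and eliminate both excitation peaks even with your buffer, and the ratio gives no warning. That is established for Listeria innocua with supernatant from one nisin-producing Lactococcus lactis, where neutralization preserves the peaks. Whether your Bacillus responds alike is an open question, so make neutralization your default and check before omitting it.

1. Take your most acidic producer and non-producer supernatants and split each in two.

2. Raise one half to pH 6.2 with 1 M NaOH. Add a matching volume of water to the other, so that dilution is equal.

3. Incubate both with your reporter for 30 minutes. Include medium-only and permeabilized-cell controls.

4. Scan excitation across both peaks, collecting emission at 520 nm, and measure the pH in the wells.

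5. If the controls misbehave or the neutralized halves lose their peaks, fix the assay before screening. If the raw halves keep both peaks and agree with the neutralized halves in both ratio and pH, you can use raw samples up to that acid load. With any other outcome, adjust all supernatants before adding cells.

6. For a large collection, hands-on experience suggests that roughly pH 5.5–6.5 will serve for the first round. Confirm the resulting hits with new supernatants at pH 6.2.

7. During screening, excite at 440 nm as well as 400 and 480 nm. Believe a ratio only if F440 < (F400 + F480)/2, which tells you that the valley between the peaks remains.

8. Hold on to isolates whose wells fail, since they may include the producers you want. Reassay them at pH 6.2, and advance those that show both a valley and a reduced ratio.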